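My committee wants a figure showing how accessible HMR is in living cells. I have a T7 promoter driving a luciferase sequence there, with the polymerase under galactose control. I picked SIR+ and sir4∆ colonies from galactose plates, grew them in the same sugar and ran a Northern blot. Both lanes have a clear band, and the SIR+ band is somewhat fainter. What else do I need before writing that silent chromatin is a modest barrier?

You need cells that are meeting the polymerase for the first time. Yours have made it since they were on the plate, and silencing gives way over long exposures. An initial barrier of roughly two orders of magnitude can end up looking modest. Brief openings during replication might explain this, although that is unproven.

Restreak from frozen stocks onto plates without galactose. Raise three cultures of each genotype in 2% raffinose, keeping any plasmid selection. At OD600 0.7, withdraw a baseline aliquot and bring galactose to 2%. Harvest after 30 minutes and at 1, 2, 4 and 8 hours, keeping OD600 around 0.7–0.8.

Normalize each luciferase band to a control RNA and plot the sir4∆ to SIR+ ratio against time. Feature the point, usually two hours, where sir4∆ is bright and SIR+ is close to baseline. The SIR+ band may be invisible then, so dilute sir4∆ RNA to find your detection limit and state a lower bound, or switch to RT-qPCR. Add polymerase immunoblots and polymerase-free controls to complete the figure.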